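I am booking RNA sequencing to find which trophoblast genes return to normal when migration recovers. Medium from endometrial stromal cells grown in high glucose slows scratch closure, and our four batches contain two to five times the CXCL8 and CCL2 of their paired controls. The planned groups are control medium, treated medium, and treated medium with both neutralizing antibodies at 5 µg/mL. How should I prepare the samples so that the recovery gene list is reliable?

Your gene list depends on the third group actually recovering, so establish that before collecting RNA. Trophoblasts seem to require ordinary levels of these chemokines while being slowed by a surplus. If 5 µg/mL removes nearly everything, you could sequence cells that are slow from deprivation and label their genes as recovery genes.

1. Rank the batches by 1 − control/treated for each chemokine. Yours suggest neutralizing between half and four fifths. This is an untested guide and does not translate into an antibody concentration.
2. Run pilot scratches at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusting the range for potency and chemokine load. Keep steps at twofold or less, because one doubling may overshoot.
3. Test each antibody separately and the pair together, which may need less of each.
4. Put every dose into both treated and control medium. Include isotype matched for total IgG in each, plus a serum positive control.
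5. Using percentage closure, compute rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Matching a control that antibody has slowed does not count as recovery.
6. Select the lowest dose that gives a value near 1 without slowing the control. Confirm it and adjacent doses across batches, retitrating where levels differ. What suits your fivefold batch may overshoot your twofold batch.

If controls slow and nothing rescues, try lower and intermediate doses before committing samples. The idea of an optimum rests on little evidence, and nonspecific antibody effects remain possible, so check that isotype is inert and that graded recombinant chemokines slow cells in control medium.

Then sequence four groups, comprising each medium with isotype and each with the selected antibody dose. Verify closure in parallel wells on the day of harvest. Your candidates are genes that shift in treated medium and return toward the isotype control when movement does.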